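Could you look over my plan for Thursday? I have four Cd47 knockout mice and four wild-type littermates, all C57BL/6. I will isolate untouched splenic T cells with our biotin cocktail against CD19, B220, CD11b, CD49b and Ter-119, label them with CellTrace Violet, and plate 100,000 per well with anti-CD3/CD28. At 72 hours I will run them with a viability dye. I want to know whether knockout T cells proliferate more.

Add CD3, CD4, CD8 and NK1.1 staining for every mouse, both before labeling and at 72 hours. Your cocktail misses immature NK cells that lack CD49b, CD11b and B220. Knockouts carry more of these, and theirs divide more in stimulated cultures, so a viability gate alone would credit their divisions to T cells.

1. On Thursday, block Fc receptors and stain each product, using whole spleen to place the NK gate. Record CD3+ cells and CD3−CD4−CD8−NK1.1+ cells as shares of live singlets.
2. Plate 100,000 divided by the CD3+ fraction. A purity of 0.80, for example, would call for 125,000 live cells.
3. At harvest, read violet dilution in NK1.1-negative CD4+ and CD8+ cells, because activation lowers surface CD3.
4. If NK content differs between genotypes, repeat with anti-NK1.1 added to both depletions and check purity again. This also removes NKT cells and leaves NK1.1-negative precursors.

The evidence for this carryover is limited and the fixes are not validated, so check whether your genotype difference survives both gating and cleaner isolation.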